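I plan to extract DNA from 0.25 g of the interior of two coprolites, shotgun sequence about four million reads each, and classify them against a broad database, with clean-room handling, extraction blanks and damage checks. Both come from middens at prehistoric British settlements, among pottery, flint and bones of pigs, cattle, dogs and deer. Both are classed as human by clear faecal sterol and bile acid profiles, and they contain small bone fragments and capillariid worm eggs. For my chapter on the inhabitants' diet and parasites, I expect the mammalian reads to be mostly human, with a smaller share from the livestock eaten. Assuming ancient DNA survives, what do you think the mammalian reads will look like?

The blanks and damage checks should expose modern human contamination, so that doesn't worry me much. Sampling the interior reduces DNA leaching in from the surrounding bones. Four million reads will be overwhelmingly microbial, but even 0.1% mammalian would give four thousand, enough to see a dominant species. That would often be whoever produced the stool, since the gut continually sheds cells while food DNA gets digested.

So how secure is the producer? Sterols and bile acids together separate humans from pigs and ruminants well. Dogs are also at these sites, though, and their bile acids overlap with ours. The distinction leans heavily on dogs making little coprostanol. But a dog scavenging around a midden can eat human faeces and pass on both the coprostanol and the bile acids. Even a clear human profile could therefore come out of a dog.

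Do the contents help? People swallow small bones, but bone fragments are more characteristic of dogs. Digested bone also supplies calcium phosphate, which hardens droppings, so dog faeces are much likelier than human faeces to survive as recognisable lumps in a damp British midden. The capillariid eggs could simply have passed through after a meal of infected offal, just the sort of thing dogs are thrown. They don't establish a human source.

A person remains possible, but a scavenging dog explains the lipids, bone, eggs and preservation together. My expectation is therefore that the mammalian reads will be mostly dog in at least one sample, and quite possibly both, with some pig or cattle and little human DNA. A few damaged human reads would fit faeces eating, while dog meat in a human meal would be a less economical explanation for strong canine dominance.

I'd go ahead with the sequencing, but treat the producers as unassigned until you have mapped the reads competitively against dog, human and the food species, checking damage for each. Only then would I use either specimen as evidence of the inhabitants' own diet and parasites.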